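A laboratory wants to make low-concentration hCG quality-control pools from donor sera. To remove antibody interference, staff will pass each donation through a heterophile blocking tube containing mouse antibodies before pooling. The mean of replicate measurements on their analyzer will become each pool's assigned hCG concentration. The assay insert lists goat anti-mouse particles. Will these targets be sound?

**1. The usual approach accepts the blocked mean, overlooking any signal the blocker adds. Why does that matter?**

Replication cannot remove bias. Scantibodies tubes falsely elevate Beckman DxI 800 LH in a minority of children's suspect sera, sometimes more than tenfold. If that arises from mouse antibodies interacting with anti-mouse particles, this hCG assay could behave similarly.

**2. What should precede pooling?**

Given the insert, start with a second platform of different design. Measure each donor's untreated and treated aliquots on both, comparing donors individually and allowing for normal method bias. Also assay 12 to 15 low-concentration sera, including unsuspicious ones, after an hour in blocking tubes and an hour in plain tubes. A single control can miss a reaction confined to a few sera.

**3. Which values can support a target?**

If any serum repeatably doubles only with blocker, abandon blocked values as corrections. Even otherwise, hold any increase until the other platform confirms it. Leave out treated donations that rise well above that platform's readings, and assign targets from material on which the methods agree.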